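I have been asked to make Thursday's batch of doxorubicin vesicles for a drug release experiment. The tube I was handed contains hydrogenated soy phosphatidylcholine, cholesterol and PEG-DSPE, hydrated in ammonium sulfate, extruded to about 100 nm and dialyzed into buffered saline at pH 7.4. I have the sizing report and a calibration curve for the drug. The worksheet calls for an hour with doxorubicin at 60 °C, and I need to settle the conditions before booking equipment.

Could that much heat cost me entrapment? It does with Span 60/cholesterol/Solutol niosomes, which admit doxorubicin at room temperature and seem to lose their gradient when warmed. Those I would load unheated in pH 9 Tris.

My tube, however, holds hydrogenated soy phosphatidylcholine liposomes. This rigid phospholipid membrane admits drug slowly when cool and keeps its gradient through normal heated loading, so the worksheet is right. I will keep the neutral buffer, incubate for an hour at 60 °C, cool the batch, separate the free drug and measure entrapment as usual.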